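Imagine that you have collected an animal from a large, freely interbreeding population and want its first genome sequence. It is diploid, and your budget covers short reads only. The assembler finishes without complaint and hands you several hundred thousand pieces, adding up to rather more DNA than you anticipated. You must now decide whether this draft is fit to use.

Most of us would delete everything under a kilobase and admire the improved statistics. But think about what those pieces are. With heterozygosity around one percent or higher, an assembly can crumble into redundant allelic fragments, swelling by about half while omitting genuine sequence. Deleting them recovers nothing, and you may end up with too little genome.

Ask the reads instead. Their k-mer spectrum tells you how large and how heterozygous the genome should be. Now map them to your draft, discard duplicates, and count SNPs per base. If both alleles land in one place, you see their differences. If each finds its own contig, the differences vanish and coverage thins. So a long, shallow, strangely uniform region suggests artificial expansion. A short, deep, unusually variable one suggests collapsed copies.

Repeat this across neighbouring parameter values, because a single notch can separate success from failure, and choose a contiguous draft that agrees with the spectrum. The evidence for how much drafts swell is narrow, so measure it in your own animal.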